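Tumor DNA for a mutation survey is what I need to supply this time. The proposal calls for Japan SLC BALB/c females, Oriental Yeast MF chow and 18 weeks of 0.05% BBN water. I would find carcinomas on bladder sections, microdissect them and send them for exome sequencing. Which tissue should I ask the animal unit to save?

Bladders alone would leave me little to dissect. The main cancer in these females is invasive carcinoma of the ureter or renal pelvis, and it's the likely reason they lose weight badly and die young. I therefore want the early casualties too. The feed mustn't change, since purified AIN-93G without added alanine blocks nearly all those tumors through 17 weeks, though not bladder tumors. A bladder-specific survey would need C57BL/6J males. For this one, I'll specify MF and request both kidneys, both intact ureters and the bladder, labeled by site.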